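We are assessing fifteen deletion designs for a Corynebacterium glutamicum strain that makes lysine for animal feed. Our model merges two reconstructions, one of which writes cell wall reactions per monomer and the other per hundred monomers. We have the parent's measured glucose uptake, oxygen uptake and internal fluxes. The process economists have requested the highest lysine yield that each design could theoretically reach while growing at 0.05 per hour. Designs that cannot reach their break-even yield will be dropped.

A hasty report would declare the yields unreliable because of the mixed cell wall conventions, and would substitute a prediction of the state nearest the parent. That would answer a different question and could eliminate designs whose ceiling is high enough.

Such conventions do matter when an objective sums over fluxes, as in linear or quadratic minimization of metabolic adjustment. A reaction written per hundred monomers carries one hundredth of the flux, so it counts for less in the sum. Predictions of that kind should use changes in metabolite turnover. Here the request is for a theoretical maximum, and the objective is the single flux of lysine export. Its optimum is unaffected by the scale of internal reactions, so we will use conventional flux balance analysis.

1. We will confirm that the merged reactions are mass balanced and that each bound is expressed in its own reaction's units.

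2. We will impose Sv = 0, where S is the stoichiometric matrix and v is the flux vector. Glucose uptake will be fixed at its measured rate, oxygen limited to what the process can supply, and biomass flux fixed at 0.05 per hour.

3. We will maximize lysine export in the parent. The result should be no lower than any production observed under matching conditions.

4. For each design, we will set the disabled reactions to zero and maximize again. An infeasible problem will be recorded as an inability to sustain the required growth under these conditions.

5. We will divide export by glucose uptake to obtain the molar yield. No design should exceed the parent's ceiling, since deletions only remove options.

6. We will drop designs below break-even and send the others for fermentation tests.

The report will label every yield as an upper limit. It will make no claims about individual internal fluxes, because several routes may attain the same maximum.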